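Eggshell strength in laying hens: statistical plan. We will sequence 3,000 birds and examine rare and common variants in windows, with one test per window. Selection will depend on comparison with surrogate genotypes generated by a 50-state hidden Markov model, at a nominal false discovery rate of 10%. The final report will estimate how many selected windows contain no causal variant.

This design exceeds its nominal rate for both variant classes in simulated European-like human sequences. Should hens share that behaviour, taking 10% of our list would undercount errors.

We will therefore first analyse a few hundred traits simulated on a representative 200 kb of our genotypes, increasing effects if selections are scarce. The noncausal share of selections, zero for empty runs, will be averaged separately for rare and common variants. If both meet 10% within simulation error, the pipeline stays. If either exceeds it, our estimate will use the simulated rates.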